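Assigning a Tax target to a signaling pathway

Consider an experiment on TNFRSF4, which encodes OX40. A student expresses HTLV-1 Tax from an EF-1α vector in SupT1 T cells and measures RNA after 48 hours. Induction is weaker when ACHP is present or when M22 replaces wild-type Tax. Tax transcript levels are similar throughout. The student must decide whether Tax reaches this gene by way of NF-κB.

Tax has been measured here only as RNA. In T cells, the protein's stability depends on NF-κB activity, so it can dwindle while an NF-κB-independent promoter keeps supplying transcript. ACHP, M22 and dominant-negative IκBα all carry this liability, and their concordance cannot establish the order of the pathway.

The effect is documented in few cell lines and varies among laboratories, so it must be checked locally. Run a quantitative Tax western on the cultures harvested for RNA. Equal protein levels dispose of the concern.

Otherwise, transfect uninhibited cells with graded amounts of wild-type plasmid at constant total DNA, and plot TNFRSF4 fold change against Tax protein. A curve is necessary because the response need not be linear. For each test sample, calculate (O − 1) / (E − 1), where O is its observed fold change and E is the curve's value at its Tax level. Ratios near one are compatible with Tax depletion alone, whereas much smaller ratios indicate an additional NF-κB requirement. When E approaches one, the ratio cannot be interpreted.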